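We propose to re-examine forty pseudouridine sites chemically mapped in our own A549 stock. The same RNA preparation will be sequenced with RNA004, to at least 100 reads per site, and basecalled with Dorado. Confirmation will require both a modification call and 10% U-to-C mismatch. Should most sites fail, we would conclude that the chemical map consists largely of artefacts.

Biological variation would ordinarily cloud this comparison, but using one RNA preparation removes that objection.

My concern is that confirmation rests on a by-product of imperfect decoding. Such by-products can be lost as decoding improves, after which their absence says little about the sample.

The U-to-C miscall served as that evidence on RNA002. RNA004 basecalling can reduce it to a few percent even where every molecule is modified. You could thus dismiss correct chemical assignments. Because laboratories report mixed results, please check this using paired modified and unmodified oligonucleotides for several of the forty.

Delete the mismatch condition, and do not credit C calls as modified reads. After excluding variants, report Dorado occupancy among classified, reference-matching reads, less the false-positive rate of the same 9-mer in identically processed, unmodified transcripts. Sites reaching 20% merit high confidence, since your map supplies independent support. Report the rest as unresolved, because a disagreement between these methods does not establish which is wrong.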